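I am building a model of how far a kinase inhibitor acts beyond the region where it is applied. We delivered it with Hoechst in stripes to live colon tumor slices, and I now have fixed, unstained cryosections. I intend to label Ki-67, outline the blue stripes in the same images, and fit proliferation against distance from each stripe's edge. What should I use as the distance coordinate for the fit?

Hoechst given to live tissue can hold its pattern through fixation and cryosectioning but spread to all nuclei when a section is wetted. Stripe edges drawn after immunostaining could therefore distort every distance in your model.

Take your coordinates from dry sections. Image the dye and tissue outline before any buffer or mountant touches them, then label Ki-67. Register the two images by physical landmarks, ignoring the proliferation pattern, and measure distances from the stripes in the dry image. Evidence for this spreading is qualitative, so check a spare section before and after wetting.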